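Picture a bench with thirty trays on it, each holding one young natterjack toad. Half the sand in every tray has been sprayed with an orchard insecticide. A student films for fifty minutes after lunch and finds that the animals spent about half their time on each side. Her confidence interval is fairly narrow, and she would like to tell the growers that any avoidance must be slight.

Now, what does her interval describe? It describes those fifty minutes, and it puts no limit on what happens afterward. Toads may show their dislike through where they eventually rest, so an even split early on can become a quarter or less over a day. Adding toads would only measure the same unrepresentative window more precisely. Her result is inconclusive. She should film for about 24 hours, using infrared after dark, and save labor by scoring just once or a few times an hour. Nobody knows the shortest adequate duration, so she should plot cumulative occupancy and continue if it still drifts.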